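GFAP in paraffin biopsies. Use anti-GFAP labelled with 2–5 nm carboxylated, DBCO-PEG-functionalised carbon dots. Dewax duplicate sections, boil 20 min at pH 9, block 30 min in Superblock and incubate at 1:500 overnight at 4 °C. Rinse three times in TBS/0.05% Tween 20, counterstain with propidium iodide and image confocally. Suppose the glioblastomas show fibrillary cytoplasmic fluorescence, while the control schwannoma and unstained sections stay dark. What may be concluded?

The unstained sections differ from the test sections in lacking added fluorophores, so their darkness excludes autofluorescence but says nothing about other sources. Propidium iodide has broad emission and also binds cytoplasmic RNA. However, it would give nuclear and diffuse signal in both tumours, so it is a poor explanation for fibrils confined to glioblastoma.

The schwannoma receives the same conjugate but differs in tissue composition as well as GFAP content, so nonspecific binding need not cancel exactly. To explain the result, though, the dots would have to bind glial fibrils selectively through blocking and detergent washes while ignoring a tumour rich in vimentin and collagen. That is unlikely for carboxylated, PEG-bearing particles, whereas the pattern is exactly what anti-GFAP should give. A non-immune IgG conjugate on glioblastoma would test this directly. Some schwannomas express GFAP, but that would produce a positive control tissue, which was not seen.

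The reasonable conclusion is that the conjugate detects GFAP in these paraffin-embedded glioblastomas, with little background and none detectable in this schwannoma. This supports glial differentiation, but does not establish tumour grade, sensitivity relative to conventional staining, or that all schwannomas will be negative.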